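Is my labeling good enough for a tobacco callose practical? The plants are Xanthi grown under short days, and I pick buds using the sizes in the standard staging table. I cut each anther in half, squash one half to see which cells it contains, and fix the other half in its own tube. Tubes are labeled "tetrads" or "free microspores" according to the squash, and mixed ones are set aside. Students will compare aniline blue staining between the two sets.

Your labels are fine, and you can go ahead with the staining.

Staging tables can mislead when one organ's appearance stands in for another's anatomy. In much younger tobacco buds, for instance, the carpels remain open both before and after the inner tapetum appears, so they cannot tell you whether it is present. Anyone relying on such a marker has to check both organs within the same buds.

You, however, look inside every anther that you keep. The table merely helps you find promising buds, while the label comes from cells of the very anther the students will examine. An error in the table would cost you some picking time without putting a sample in the wrong set.

Stain both sets with the same batch of aniline blue for the same time, and view them with identical fluorescence settings. Include unstained material so students can recognize autofluorescence, and give them anthers from several plants. They should see bright callose walls around the tetrads and little callose around the released microspores.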